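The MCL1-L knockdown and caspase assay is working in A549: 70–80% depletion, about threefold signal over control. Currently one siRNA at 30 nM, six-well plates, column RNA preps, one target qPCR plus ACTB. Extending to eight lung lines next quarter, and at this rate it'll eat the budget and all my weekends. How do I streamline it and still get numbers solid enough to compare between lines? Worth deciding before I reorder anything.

I'd move to 96-well reverse transfections, replace the columns with direct lysis RT-qPCR, and spend some of the savings on a second MCL1-L siRNA. With only one, differences between lines could be off-target effects. Target exon 2, which MCL1-S lacks, and keep the target qPCR specific to the long form.

Order MCL1-S primers too. An isoform-specific siRNA often raises or lowers the other isoform, usually by less than the target changes, and MCL1-S is pro-apoptotic, so a shift could affect your caspase signal. Measure it from the same lysates for both siRNAs in each line, and report the L/S ratio.

Start with 10 nM siRNA, 0.2 to 0.3 µL RNAiMAX and 3,000 to 8,000 cells in 100 µL. That uses about sixtyfold less siRNA per well. Before ordering in bulk, check that this reproduces your six-well A549 result. Then give each line one pilot with two densities and two lipid doses, using non-targeting and cell-death control siRNAs to find good delivery with little toxicity.

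For the panel, run mock, non-targeting and both siRNAs in triplicate wells, plus staurosporine as a caspase positive control. Seed matching plates for RNA, caspase and cell number from the same mixes, filling the edge wells with PBS. Collect RNA at 24 hours, before you lose the best-depleted cells, and choose the caspase time from 24 and 48 hour pilots. Pool the triplicate RNA lysates, freeze them, and batch the qPCR, adding a second reference such as TBP because ACTB varies between lines.

Do three independent runs per line, in batches of four lines with A549 as an anchor. Monday transfections will finish by Wednesday. Correct caspase for cell number, express it relative to each line's own non-targeting control, and compare log fold changes using runs as your replicates. Report knockdown alongside, aiming for at least 70%, so poor delivery doesn't pass for resistance.

Keep 24-well plates and columns for any line that performs badly with direct lysis. If your real question is which lines depend on MCL1, an S63845 dose response across all eight is cheaper and avoids transfection differences. You could then reserve siRNA and a confirmatory blot for the two most and least sensitive lines.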